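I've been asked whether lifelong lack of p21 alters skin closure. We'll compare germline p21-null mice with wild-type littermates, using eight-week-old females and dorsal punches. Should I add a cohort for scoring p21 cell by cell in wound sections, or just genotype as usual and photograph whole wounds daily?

Strain background is the obvious worry, but littermates take care of that.

A whole-wound measurement pools many cells, and any that escape an intervention can dilute its effect. In electroporated mast cell cultures, for instance, cells without the plasmid keep secreting and mask what the introduced gene does.

This would concern me with drug-triggered killing in p21-ATTAC mice. There, one 2 mg/kg dose of AP20187 can slow closure in homozygotes but not heterozygotes, probably through insufficient killing. Labs disagree, so I'd dose homozygotes at wounding, ahead of the early p21 rise, and verify depletion.

My nulls, however, inherit the deletion in every cell, so none can escape at any hour. The extra cohort is unnecessary. I'll genotype, photograph from day 0 and compare normalized areas, including days 1–3.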